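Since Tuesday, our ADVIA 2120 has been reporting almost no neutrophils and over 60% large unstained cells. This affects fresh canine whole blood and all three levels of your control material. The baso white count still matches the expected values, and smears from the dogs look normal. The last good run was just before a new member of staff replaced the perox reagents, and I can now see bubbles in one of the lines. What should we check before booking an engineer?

Most likely, one of the perox reagents isn't reaching the reaction chamber because its line has been drawing air since the change. Unstained neutrophils fall into the large unstained cell region, while the baso count stays right because it doesn't rely on peroxidase. With all three controls affected and normal smears, the dogs aren't the cause.

Trace the bubbly line back to its bottle, then check these in order:

- Look for an air leak or incomplete prime. Make sure the bottle has reagent in it, the pickup reaches the liquid, the cap and fittings are seated, and the tubing isn't kinked or split. Prime until the line is free of bubbles, which may take several cycles.
- Confirm that Perox 1, 2 and 3 are each on the correct line. Perox 2 supplies the chromogen and Perox 3 the peroxide, so losing either prevents staining. If any were swapped, rinse the pickups, fit fresh bottles and prime thoroughly.
- Consider bad reagent if the lines are correct and full. Check expiry and storage, ask whether anything was topped up or pooled, and try unopened bottles, ideally from another lot.

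Watching that line during a prime is the quickest test. Bubbles that clear and stay away were probably left from the changeover, whereas a continuing stream means a leak, usually at or just before the point where they first appear.

Afterwards, run all three controls and a fresh dog sample. The neutrophil cluster should move back to the right on the perox cytogram, and the differential should agree with the smear.

Book the engineer if bubbles return with sound connections, the liquid doesn't advance, there's a perox chamber temperature error, or fresh, fully primed reagents make no difference. Have the cytograms from before and after Tuesday and the lot numbers ready.

Until the controls pass, report manual differentials using the baso white count, and review any automated differentials released since the change.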